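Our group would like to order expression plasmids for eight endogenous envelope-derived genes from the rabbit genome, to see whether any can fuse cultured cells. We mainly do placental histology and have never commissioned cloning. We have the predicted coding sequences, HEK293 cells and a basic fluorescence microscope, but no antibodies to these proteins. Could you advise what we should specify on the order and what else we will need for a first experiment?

I would order gene synthesis and cloning of all eight into a CMV-driven mammalian vector, each expressed alone, with a separate GFP plasmid to check transfection. Avoid IRES-GFP vectors for this screen, as they can make a weak fusogen look inactive even in green cells. Whether this affects envelopes is uncertain, but plain constructs avoid the risk. Specify the complete coding sequence with its own signal peptide, a Kozak sequence and a stop codon. Human codon optimisation is reasonable. Ask for about 100 µg each of sequence-verified, low-endotoxin DNA.

First check that each prediction includes a signal peptide and transmembrane segment. Keep the proteins untagged, since tags can disturb fusion. C-terminal HA versions can follow to check expression of any negatives without needing specific antibodies.

Also order the empty vector and a positive control, human syncytin-1, in the same backbone. Rabbit syncytin-Ory1 is a useful comparison and may already be among your eight. You will need Lipofectamine 3000 or PEI, Opti-MEM, Hoechst stain, fluorescent phalloidin and your local biosafety approval.

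Transfect duplicate wells of a 24-well plate at about 70% confluence with 500 ng DNA each, following the reagent's instructions, and put the GFP plasmid in parallel wells. Poly-D-lysine coating helps because HEK293 cells detach easily. At 24 and 48 hours, fix, stain with Hoechst and phalloidin, and look for cells with five or more nuclei, compared with empty vector. Your usual haematoxylin stain also works well after fixation.

A negative result may only mean that HEK293 cells lack the receptor, so try a rabbit line such as RK13, with the same controls, before dismissing a candidate.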